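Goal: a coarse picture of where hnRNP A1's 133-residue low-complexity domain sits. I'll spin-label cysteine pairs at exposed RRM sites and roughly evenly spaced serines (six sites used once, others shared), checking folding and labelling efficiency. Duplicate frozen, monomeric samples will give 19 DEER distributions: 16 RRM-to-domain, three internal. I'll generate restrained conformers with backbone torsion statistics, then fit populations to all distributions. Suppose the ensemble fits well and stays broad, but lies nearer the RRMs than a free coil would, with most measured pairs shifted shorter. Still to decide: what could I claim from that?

Nineteen distributions cannot determine roughly 260 backbone torsions, so many different ensembles will fit. That would matter if you wanted individual conformers, but your question concerns the domain's overall position. Chain connectivity and torsion statistics constrain the stretches between labels, and 16 RRM-to-domain distributions spread along the sequence address position directly. The shift to shorter distances is also present in the measurements themselves. Refitting with each restraint omitted should show whether any finer feature depends on one pair.

Replacing serines with fairly hydrophobic nitroxides could encourage contacts, particularly if a shared site were sticky. To produce your result, however, that bias would have to shorten most pairs across several different sites. With exposed RRM positions, preserved folding and one broad ensemble fitting everything, that seems unlikely. Dropping all pairs involving each shared site is an easy check. Since the samples are monomeric, contacts between molecules are also a poor explanation.

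You could claim that, under your frozen-solution conditions, the low-complexity domain remains broadly disordered but lies closer to the RRMs than the free-coil model predicts, consistent with weak, transient interactions with them. Make sure that reference coil has the same attachment, RRM excluded volume and label modelling. Show the result as a spatial density with the distance shifts, indicating roughly which stretches lie closest. That delivers the coarse picture you wanted, although it doesn't establish specific residue contacts, unique conformers or their individual populations.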